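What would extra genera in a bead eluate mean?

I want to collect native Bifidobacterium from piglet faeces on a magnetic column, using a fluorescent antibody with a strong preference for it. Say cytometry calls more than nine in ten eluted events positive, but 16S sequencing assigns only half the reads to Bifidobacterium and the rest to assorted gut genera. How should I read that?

Read it as a mixed eluate until you show otherwise. It would not by itself condemn your antibody. In Lactobacillus acidophilus capture, other species come along despite good selectivity, probably attached to the target, and sequencing can indicate much lower purity than cytometry. The same may be happening in your system.

For cultured L. acidophilus at around a tenth of the community, warm trypsin-EDTA reduces the problem, so it is the first thing I would try. Divide a labelled, bead-bound, washed sample. Put one portion in 0.25% (w/v) trypsin-EDTA at 37 °C for 15 minutes before its column, and process the other normally. Compare the retained and unretained fractions by cytometry, watching for loss of your antigen, and compare the eluates by plating and 16S.

If you can get a similar community lacking your target, separate it with and without added target, omitting trypsin. Similar contaminant counts implicate the antibody, beads or column. Many more with the target suggest attachment or trapping in clumps.

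Switch to the treated protocol if it gives cleaner eluates with comparable yield.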